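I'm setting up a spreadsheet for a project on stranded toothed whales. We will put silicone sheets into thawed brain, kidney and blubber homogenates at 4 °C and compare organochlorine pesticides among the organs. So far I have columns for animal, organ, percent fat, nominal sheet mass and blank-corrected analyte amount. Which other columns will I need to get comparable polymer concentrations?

Weigh every sheet before and after exposure, and give both masses a column. Use a microbalance, starting with clean, dry sheets, and wipe, briefly water-rinse and dry them before the second weighing.

Silicone absorbs lipid that carries pesticides, so amount divided by nominal mass reads high. Your percent-fat column won't rescue this, since sheets gain about half as much in brain as in kidney even though brain is fattier.

Add f = (final mass − m) / m, with m the initial mass, and then C = A / [m(1 + Kf)]. A is your analyte amount and K is the compound's lipid/silicone partition coefficient. A rough 23 can fill gaps, except for hexachlorocyclohexanes.

Keep a separate tab for triplicate sheets and blanks from each organ. Check there that gains exceed weighing noise and match the blank-subtracted lipid extracted from the sheets.

My opening bet would be each sheet's own f. Make that the spreadsheet's default, with a switch to organ means if weighing noise turns out to dominate.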